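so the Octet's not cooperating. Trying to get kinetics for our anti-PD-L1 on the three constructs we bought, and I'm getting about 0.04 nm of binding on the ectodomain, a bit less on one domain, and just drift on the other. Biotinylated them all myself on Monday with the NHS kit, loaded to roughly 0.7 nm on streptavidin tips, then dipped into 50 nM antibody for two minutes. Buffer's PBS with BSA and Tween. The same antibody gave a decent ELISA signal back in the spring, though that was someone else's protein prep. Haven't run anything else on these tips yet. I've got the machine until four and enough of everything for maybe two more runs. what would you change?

I'd flip the assay, capturing the antibody and putting unbiotinylated PD-L1 in solution. An IgG binding to 0.7 nm of active ligand should give far more than 0.04 nm, and my best bet is that NHS labeling damaged the epitope. Flipping also avoids the avidity that would distort your kinetics, provided the constructs are monomeric.

For run one, use anti-Fc tips matched to your antibody's species. Soak them for ten minutes, load antibody at 5 to 10 µg/mL to about 1 nm, and take a baseline. Test each construct at 200 nM, with five minutes on and five off, alongside the biotinylated ectodomain and a loaded tip in buffer alone. If the constructs are Fc fusions, check that the tips won't capture them directly.

- If only unlabeled protein binds, labeling is the culprit. Next time, use about one biotin per protein or buy an Avi-tagged version.
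- If both ectodomains bind, the original format was at fault, probably through poor epitope access or carrier protein taking up the load. Check the datasheets for BSA, which would have been biotinylated too.
- If neither binds, suspect the purchased protein or your antibody aliquot. Spend run two on the spring prep, a fresh aliquot or a known anti-PD-L1, and check the constructs' species and boundaries.

If it works, use run two for ectodomain kinetics, with twofold dilutions from about 100 nM, a buffer reference, five minutes on and ten to fifteen off. One of the single domains should probably be negative anyway, so don't chase that drift.

If you only have streptavidin tips, load a biotinylated anti-Fc, or use His-capture tips with unlabeled, His-tagged PD-L1 if you can borrow some. If all your protein is biotinylated, the flipped format is still worth trying on anti-Fc tips. Failing that, an overnight ELISA against the spring prep will help separate bad antigen from bad antibody.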